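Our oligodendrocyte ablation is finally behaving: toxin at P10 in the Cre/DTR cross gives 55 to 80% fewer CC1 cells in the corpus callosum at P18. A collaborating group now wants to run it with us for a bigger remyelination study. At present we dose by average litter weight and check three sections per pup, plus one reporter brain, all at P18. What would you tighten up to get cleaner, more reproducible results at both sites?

I'd start by dosing each pup by its own weight. Litter averaging overdoses the small pups and underdoses the large ones, which could explain a good part of your spread. Keep your current nominal dose, give it at a fixed volume per gram, such as 10 µl/g, by the same route, and record any leakage. Both sites should share one toxin lot in single-use aliquots at −80°C, because potency varies between lots and falls with freeze-thawing.

Next, add time points. New oligodendrocytes are appearing rapidly at this age, so P18 counts mix killing with replacement. A pilot at roughly P13, P15, P18, P25 and P40 should locate the low point and the recovery. Pair CC1 with Olig2 or Sox10, add PDGFRα for precursors, and use EdU after ablation to identify newly generated cells. For a remyelination claim, you also need to show that myelin was lost and then restored, using MBP staining plus electron microscopy in a subset. Include a P10 baseline, since callosal myelination is only starting then and reviewers will ask whether you simply delayed it.

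Count five or six evenly spaced sections per pup between agreed landmarks, blinded, and report callosal area alongside density. Replace the single reporter brain with three or four per site from different litters, untreated and collected at P10, which tells you who was targetable when the toxin went in. Treat even faintly labeled cells as possible targets, since little receptor is needed for killing and weak label can fade despite permanent recombination. To see whether this affects your driver, stain for dying cells and microglia daily from P11 to P18 in the pilot, as a brief wave of death could be over by P18, and count survivors in any unintended population. Toxin-treated Cre-negative littermates are your main control.

Use the same breeder stock, Cre parent sex and definition of P0, with litters of six to eight and shared welfare endpoints for weight, tremor and weakness. Run every group at both sites and include litter and site in the analysis.

Before scaling up, run two or three litters each and swap slides. If counts disagree on the same slides, fix the imaging and scoring, or centralize them. If they agree but depletion differs, compare staining and injection technique.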